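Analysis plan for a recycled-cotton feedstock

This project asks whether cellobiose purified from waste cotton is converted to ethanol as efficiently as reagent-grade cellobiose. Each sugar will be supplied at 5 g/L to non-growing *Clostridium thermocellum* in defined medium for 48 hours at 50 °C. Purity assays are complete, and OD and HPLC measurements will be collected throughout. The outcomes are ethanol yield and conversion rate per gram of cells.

We will arrest growth through sulfur limitation, since withholding nitrogen would stall conversion around the halfway point and could mask feedstock differences. The medium will contain normal urea, no sodium sulfate and only 0.01 g/L cysteine. Samples preceding the OD plateau, expected after about one doubling, will be excluded.

Both outcomes will use fermented cellobiose, defined as molar consumption minus half of molar glucose release. Because cells slow with time, feedstocks will be compared within successive intervals. As this formulation is not widely validated, a pilot will check for continued second-day activity.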